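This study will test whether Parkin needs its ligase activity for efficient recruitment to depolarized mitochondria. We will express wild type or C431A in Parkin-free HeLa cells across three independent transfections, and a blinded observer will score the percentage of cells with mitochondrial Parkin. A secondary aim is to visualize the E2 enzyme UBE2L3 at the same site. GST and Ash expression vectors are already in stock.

Most people would first compare the two proteins in a stock vector and read similar scores as showing that catalysis is unnecessary. However, both GST and Ash let C431A accumulate by binding phospho-ubiquitin, bypassing the usual ubiquitination feedback. We suspect tag self-association, but the design does not rely on that explanation.

The primary analysis will therefore use Parkin carrying HA alone, which leaves the mutant's impairment visible. Cells will receive 10 μM valinomycin or DMSO for 3 hours. For each transfection, we will subtract the DMSO score from the valinomycin score and compare wild type with C431A at similar expression.

The secondary analysis will pair Ash-C431A with Azami-Green-UBE2L3, retaining the E2's catalytic cysteine, because GFP tagging with active Parkin misses this transient interaction. Treatment will be identical, and UBE2L3 F63R will be the negative control. Only mitochondrial signal gained on depolarization will count, and it will be reported as binding, with activity assayed separately.

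We will decide the question of catalytic dependence from the HA comparison alone.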